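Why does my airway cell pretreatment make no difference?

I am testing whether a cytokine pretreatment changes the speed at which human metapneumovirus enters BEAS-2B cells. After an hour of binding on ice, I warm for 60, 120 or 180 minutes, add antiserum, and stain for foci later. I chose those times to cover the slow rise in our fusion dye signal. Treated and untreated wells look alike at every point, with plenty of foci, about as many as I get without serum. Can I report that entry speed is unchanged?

Not yet, because both groups had finished escaping the serum before your first sample. With this virus in these cells, expect half or more to be out of reach within roughly ten minutes. Even a severalfold delay could be hard to see an hour later.

A fusion or uncoating curve cannot choose the window for you. Metapneumovirus escapes antibody before or alongside fusion, whereas astrovirus can take around two hours to half-escape a serum despite releasing half its genomes in well under one. Results vary among systems, so make the curve with your own materials.

1. Keep the serum batch, dilution, incubation length and temperature constant. If you adjust any of them, start the calibration again.
2. Include a zero-minute sample, which your design lacks. It should be close to blank. Abundant foci there would mean that your serum is failing or the cells warmed prematurely, and failed neutralization could also explain your present counts.
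3. In cells given vehicle alone, try 2, 5, 10, 20, 30 and 60 minutes, and retain 120 to verify the plateau. Go earlier still if the first warmed point is over halfway, or later if the counts keep growing.
4. At each time, take foci with serum over foci without serum. Draw a line between the points on either side of 0.5 and read the time where it crosses. If you really cannot do this, a metapneumovirus value from a comparable antiserum, a little under ten minutes, is your best provisional choice.
5. Repeat the cytokine comparison at that time. Use prewarmed medium and stagger additions, since a minute now matters. Normalize each group to its own no-serum wells. A slowdown will appear as a lower proportion escaping.

If you find an effect, compare its fold change in half-time with that from your dye assay, without subtracting times across the two. Report it as delayed antibody escape, because timing internalization itself takes a non-antibody means of inactivating surface virus.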